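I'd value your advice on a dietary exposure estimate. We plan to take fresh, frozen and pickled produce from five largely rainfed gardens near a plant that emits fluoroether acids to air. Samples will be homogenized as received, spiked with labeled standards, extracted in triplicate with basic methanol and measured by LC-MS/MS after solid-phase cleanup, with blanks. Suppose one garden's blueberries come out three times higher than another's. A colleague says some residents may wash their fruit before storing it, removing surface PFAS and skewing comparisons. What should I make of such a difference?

Washing can explain a threefold gap only if it removes about two thirds of the total PFAS from one garden's berries while the other's go unwashed. At least that much would therefore have to sit loosely on the skin. Airborne emissions make some surface deposit plausible, but these acids are water soluble, and berries in rainfed gardens have already been rinsed repeatedly. Rain also carries the compounds into soil, where short-chain fluoroether acids are mobile and readily taken up by roots. Much of the burden should thus be inside the fruit. As a rough estimate, a kitchen rinse might remove up to a few tens of percent, and even a 30% loss produces only a 1.4-fold difference.

Storage does other things to the material. Freezing ruptures cells, so discarded thaw juice would take dissolved PFAS with it, but homogenizing the whole sample as received retains that juice. Pickling can move a substantial share into the brine, which matters when comparing pickled with fresh produce, but is unlikely to apply to these blueberries.

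The extraction could also treat samples unequally, since fruit acids consume some of the base, and sugars and pigments can affect cleanup and ionization. However, two blueberry samples are very similar matrices, labeled standards added before extraction correct most of these effects, and blanks reveal contamination from tubes and cartridges. Compounds without their own labeled analogue are less accurately measured, but a threefold differential bias is unlikely.

Provided both results are comfortably above the quantitation limit, the difference should be read as real, most likely reflecting deposition and uptake at the two gardens, with possible contributions from cultivar and harvest date. Washing history is worth recording, but it is unlikely to explain the gap. For equal portions, the higher berries deliver about three times the dose, and any washing before storage is already part of what those residents eat.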